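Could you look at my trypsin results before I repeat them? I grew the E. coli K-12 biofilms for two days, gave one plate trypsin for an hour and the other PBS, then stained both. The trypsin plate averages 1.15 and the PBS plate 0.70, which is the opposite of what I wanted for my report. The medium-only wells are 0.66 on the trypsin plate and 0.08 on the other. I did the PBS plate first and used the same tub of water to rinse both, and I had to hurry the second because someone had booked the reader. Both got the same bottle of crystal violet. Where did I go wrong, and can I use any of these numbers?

The likeliest problem is the rinse. Your second plate got a hurried wash in water already carrying crystal violet, which would explain its blank of 0.66. Subtracting each plate's blank gives 0.49 for trypsin and 0.62 for PBS, so the apparent increase disappears. You can report these as an inconclusive first attempt, but don't claim a 21% reduction, because the background is much larger than the difference and probably uneven.

The other possibility is contaminated blanks, especially if they looked cloudy before staining. To check the rinse explanation quickly, stain a few unused wells, then wash half hurriedly in purple water and half thoroughly in clean water. Incubate some uninoculated medium too.

For the repeat, put trypsin and PBS on the same plate, with about six wells each and medium-only blanks for both. Treat for an hour at 37 °C, wash gently, and stain with 0.1% crystal violet for 15 minutes. Rinse three or four times in fresh water, tapping onto paper towel until it stops coming away purple. Dry, dissolve in 30% acetic acid and read at 590 nm. Dry, stained plates keep for days, so you needn't rush for the reader.

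If the blanks are near 0.08 and trypsin still does little, report that. K-12 biofilms often rely on curli, which are protein fibres that resist proteases.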